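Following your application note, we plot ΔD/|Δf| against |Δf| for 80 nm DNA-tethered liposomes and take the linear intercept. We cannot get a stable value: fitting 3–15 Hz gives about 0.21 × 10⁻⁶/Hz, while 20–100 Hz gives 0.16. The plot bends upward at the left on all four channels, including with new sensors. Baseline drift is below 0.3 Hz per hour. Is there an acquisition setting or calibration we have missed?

You are unlikely to have missed a setting. Linear extrapolation suits directly adsorbed particles, but tethered liposomes interact hydrodynamically even when sparse. While |Δf| is proportional to coverage, ΔD grows roughly as coverage^0.85, so the ratio keeps climbing leftward as |Δf|^−0.15. That predicts the roughly 30% gap between your intercepts, and neither describes an isolated liposome.

Fit ΔD = a|Δf|^0.85 instead. Your numbers suggest a ≈ 0.25, with ΔD in units of 10⁻⁶ and Δf in Hz. Keep the overtone, buffer and tether identical across samples, and report a with the exponent, units, range and overtone.

Your drift is too small to explain the gap, but a zeroing error would distort the fit. Re-zero immediately before the liposomes arrive and run a matched buffer blank. Check that log ΔD against log |Δf| is straight, with slope near 0.85, and that both windows give the same a. If slopes differ between samples, compare their ratio at a fixed shift, such as 15 Hz.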